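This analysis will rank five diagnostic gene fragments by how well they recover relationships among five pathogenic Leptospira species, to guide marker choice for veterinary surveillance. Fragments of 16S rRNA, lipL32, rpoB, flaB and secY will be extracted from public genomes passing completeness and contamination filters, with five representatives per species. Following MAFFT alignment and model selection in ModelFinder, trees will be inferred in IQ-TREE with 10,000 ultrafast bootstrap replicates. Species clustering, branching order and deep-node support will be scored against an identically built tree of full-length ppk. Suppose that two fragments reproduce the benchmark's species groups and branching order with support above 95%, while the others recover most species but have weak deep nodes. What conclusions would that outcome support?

A wrong ranking could survive every quality filter if the benchmark itself were misleading. Leptospira genes can recombine, and bootstraps measure the consistency of a gene's signal without showing that it follows the species history. Here, however, two other loci strongly reproduce the ppk arrangement. Five species allow fifteen unrooted topologies, so all three agreeing on the same wrong one would most plausibly require shared transfer or a common systematic bias. That is much less likely than shared ancestry. An aberrant ppk would more probably produce well-supported conflict with the other markers, and none is described.

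The other risk is overreading weak deep nodes. Short or conserved fragments, particularly 16S rRNA and lipL32, may simply contain too few informative sites. That is a real limitation for recovering relationships, but it implies neither a different evolutionary history nor poor diagnostic detection.

The outcome would support preferring the two concordant fragments for species assignment and for recovering relationships among these five species, with no clear ranking between them on these criteria. The other three remain useful for detection and for identifying the species they separate, but should not be relied on for branching order. The conclusion applies to the diversity sampled and does not measure strain discrimination or amplification from veterinary specimens. A core-genome tree would offer further confirmation, but is unlikely to overturn the choice.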